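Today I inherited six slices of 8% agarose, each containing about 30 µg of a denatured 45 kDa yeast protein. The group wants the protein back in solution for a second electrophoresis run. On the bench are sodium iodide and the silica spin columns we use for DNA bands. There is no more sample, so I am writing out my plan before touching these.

I will add fresh DTT to 1% before melting anything. Otherwise the protein tends to bind the silica and stay there, possibly through oxidative crosslinking during heating, and DTT in the eluent alone is insufficient. Each gel volume gets 10 volumes of 7.5 M NaI and 4 of 3.75 M NaCl, plus the DTT, at a pH just below 5. I will heat briefly, load, rinse with absolute ethanol and elute with 0.1% SDS in 20 mM Tris, pH 8. The gain is uncertain, so I will first try a spare protein with and without DTT.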